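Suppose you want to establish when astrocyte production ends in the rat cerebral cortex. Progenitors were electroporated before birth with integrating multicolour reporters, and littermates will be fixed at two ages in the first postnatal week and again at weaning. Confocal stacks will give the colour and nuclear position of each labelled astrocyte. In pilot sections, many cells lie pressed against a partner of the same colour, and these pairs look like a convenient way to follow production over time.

Date the end of production with EdU or Ki67. The abundance of touching sisters, called doublets, depends on how fast pairs separate as well as how fast they form. In mouse cortex both processes slow together, so roughly a fifth of labelled astrocytes are in doublets at postnatal days 4, 7 and 21, although division has almost ended by day 21. Counting doublets as new divisions would make production seem to continue long after it has faded.

The evidence in mice is limited, and stalled separation is inferred from fixed tissue. Establish what happens in the rat as follows.

1. Assign sisters by colour and proximity. Start with combinations rarer than 2% and distances below 600 µm, then calibrate the distance from the spread of your rarest labels.
2. Measure mean nuclear diameter, which is about 6 µm in mice. Score sisters closer than your own value, in three dimensions, as doublets. Report this threshold, because the result depends on it.
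3. For each animal, calculate 100 × cells in doublets / labelled astrocytes scored. Include an age after proliferation has ended, since this reveals the persistent fraction.
4. At both early ages, give EdU either 24 or 48 hours before fixation and measure distances between EdU-positive sisters. Wider spacing after the longer delay indicates movement. Narrower spacing in older pups at the same delay indicates slowing.
5. Stain for Ki67 at every age, scoring both doublets and labelled astrocytes overall. A negative doublet is probably no longer cycling, although this does not date its division.
6. Compare the cortical depths of doublets and EdU-positive pairs. They should match if doublets are newly formed. Doublets at all depths, with EdU-positive pairs mainly in the upper layers, argue against that reading.

The decisive comparison is whether doublets remain once the division markers have fallen. Report the marker curve as proliferation and the doublet curve as spatial arrangement.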